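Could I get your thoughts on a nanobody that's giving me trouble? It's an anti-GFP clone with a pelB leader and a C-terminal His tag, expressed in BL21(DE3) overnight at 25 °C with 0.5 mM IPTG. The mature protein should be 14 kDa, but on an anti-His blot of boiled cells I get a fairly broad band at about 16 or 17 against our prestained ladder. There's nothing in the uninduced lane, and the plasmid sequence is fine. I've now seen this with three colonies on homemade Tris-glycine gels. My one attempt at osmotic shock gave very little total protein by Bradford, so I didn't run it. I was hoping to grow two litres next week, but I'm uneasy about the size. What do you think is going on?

My best bet is that your nanobody is fine. Tagged nanobodies often run at 15 to 17 kDa, prestained ladders are approximate, and Tris-glycine gels give broad bands at this size, especially with whole cells.

The real alternative is uncleaved pelB, which adds about 2.2 kDa. A mixture of precursor and mature protein could also explain the breadth. Low protein in the shock fluid is normal, since the periplasm holds little of the total, so run it if you still have it.

Before scaling up, I'd do this with 50 mL:

- Resuspend the fresh pellet in 1 mL of cold 0.2 M Tris pH 8, 0.5 mM EDTA and 0.5 M sucrose for an hour. Add 2 mL of fourfold diluted buffer for 45 minutes, then spin.
- Add 5 mM magnesium chloride to the supernatant to tie up the EDTA, and capture on nickel resin.
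- Run whole cells, remaining pellet and eluate on a Tricine or Bis-Tris/MES gel with an unstained ladder. Lysate itself may slow a small protein, so include eluate mixed into a matching amount of uninduced cells before adding sample buffer. On the blot, suspect uncleaved pelB only if a band runs above the one in that lane.
- Check whether some loaded beads pull down GFP lacking a His tag.

If you recover a GFP binder, grow the two litres. Intact mass can confirm cleavage. If a slower band stays mostly in the pellet, ease the export load with 0.1 mM IPTG at 18 to 20 °C, or fall back on leaderless expression in SHuffle.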